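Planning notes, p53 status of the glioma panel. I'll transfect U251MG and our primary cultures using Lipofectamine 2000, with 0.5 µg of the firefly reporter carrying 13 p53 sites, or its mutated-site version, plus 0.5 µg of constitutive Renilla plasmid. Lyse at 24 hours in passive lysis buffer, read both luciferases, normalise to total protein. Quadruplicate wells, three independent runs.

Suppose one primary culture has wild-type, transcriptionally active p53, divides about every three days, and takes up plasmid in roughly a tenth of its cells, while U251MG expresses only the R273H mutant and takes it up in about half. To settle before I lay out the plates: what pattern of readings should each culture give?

Your signal starts with plasmid reaching the nucleus, and that is where the primary culture loses most. Some DNA stays in the medium or endosomes, and only roughly a fifth to a third of the cells will divide within 24 hours, which limits nuclear entry. Could active p53 go unseen? The signal would have to sink to background, but a tenth of a well is typically thousands of cells, ample for luciferase. A fivefold delivery gap, even with fewer copies per cell, is unlikely to hide it.

Next, wild-type p53 binds the 13 sites and drives transcription, whereas R273H, a DNA-contact mutant, essentially cannot. Both luciferases stay inside the cells, so you lose only what turns over, washes away with dead cells or escapes lysis. Those losses should be similar for the two reporters.

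Finally, total protein includes untransfected cells, so dividing by it leaves the delivery gap in your numbers. That distorts comparisons of absolute signal between cultures, but cancels when you divide the intact-site reading by the mutated-site reading within each culture. Renilla lets you check that those wells received similar amounts.

Expect the primary culture to give lower Renilla per unit protein, roughly fivefold or more below U251MG, with intact-site firefly clearly above mutated-site firefly, probably severalfold or more. U251MG should give strong Renilla and similarly low firefly from both reporters, a ratio near one. Lay out the plates as planned, with untransfected wells for background, and judge p53 status from that ratio.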